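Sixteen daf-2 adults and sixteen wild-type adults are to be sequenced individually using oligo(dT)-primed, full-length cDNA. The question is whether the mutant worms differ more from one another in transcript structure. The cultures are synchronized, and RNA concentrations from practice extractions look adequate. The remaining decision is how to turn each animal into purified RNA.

Oligo(dT) priming copies from the tail, so any break removes upstream sequence from the cDNA. The fragments still count toward RNA concentration. Warm proteinase K and detergent digestion can therefore spoil transcripts while yield looks fine, whatever shearing follows.

Preserving length requires opening the cuticle and stopping nucleases together. Accordingly, bead-mill each undigested worm immediately in guanidine-based RLT with 1% beta-mercaptoethanol, trying two 2-minute bursts at 20–30 Hz, and column-purify the cleared lysate. Expect comparable recovery. Because integrity evidence rests on pooled animals, verify gene-body coverage for every worm.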